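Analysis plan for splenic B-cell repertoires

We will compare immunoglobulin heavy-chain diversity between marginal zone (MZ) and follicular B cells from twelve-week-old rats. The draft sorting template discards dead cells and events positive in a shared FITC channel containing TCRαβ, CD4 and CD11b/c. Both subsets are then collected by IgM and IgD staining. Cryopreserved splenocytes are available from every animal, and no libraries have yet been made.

The FITC channel contains CD4, and these splenocytes are from rats. Unlike their mouse counterparts, rat MZ B cells are mostly CD4-positive, with just under half reaching T-cell brightness. The draft gate could discard half or more of them while retaining follicular cells. We would then be comparing a CD4-low portion of one subset with the whole of the other, which deeper sequencing could not repair.

We will therefore restrict FITC to TCRαβ and CD11b/c. Each antibody will first be tested individually on an unsorted aliquot and withdrawn if it stains either B-cell subset. MZ cells will be collected as IgM-high and IgD-low, and follicular cells as IgD-high with lower IgM.

The anticipated loss rests on staining evidence alone. A pilot tube will therefore carry CD4 in a separate color, showing what share of MZ cells the draft would have rejected.

For every sort, we will report subset recovery as cells collected divided by cells of that subset supplied. Markedly poorer MZ recovery will be investigated before library preparation.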